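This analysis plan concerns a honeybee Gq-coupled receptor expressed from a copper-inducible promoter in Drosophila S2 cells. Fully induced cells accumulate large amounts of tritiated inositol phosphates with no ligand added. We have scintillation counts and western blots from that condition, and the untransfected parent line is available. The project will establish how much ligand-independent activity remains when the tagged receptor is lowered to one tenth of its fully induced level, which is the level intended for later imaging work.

**Primary estimate.** We will read remaining activity from a measured curve of signal against protein. We will not assume that a tenth of the receptor gives a tenth of the output. A small amount of a very active receptor may nearly saturate the downstream pathway, making that assumption about fivefold too low.

**Expression range.** Copper will be varied from none to full induction, with extra doses wherever protein changes sharply. Each dose will supply parallel wells for blotting and signaling.

**Protein.** Several exposures and serial dilutions of fully induced lysate will define R, the fraction of protein remaining. Invisible bands will be recorded as below the detection limit, never as zero, since such samples may still signal strongly.

**Signal.** Inositol phosphate counts will be divided by total incorporated label. Background will come from copper-matched parental cells, because uninduced transfectants may leak enough receptor to signal. We will calculate S = (test − background)/(fully induced − background).

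**Model.** We will plot S against R and fit S = R(1 + K)/(R + K), where K is the relative expression giving half the plateau signal. We will report S at R = 0.1 with its uncertainty. If the model fits poorly at low expression, we will interpolate between neighboring measurements.

**Controls.** A coupling-defective receptor should give background readings. A lithium chloride time course will show whether substrate depletion compresses the largest values, in which case we will shorten accumulation.

**Expectation and limits.** For planning, we will use K = 0.1, which predicts about half the original signal. That value rests on limited evidence for US28, and the saturation mechanism has not been tested directly. Insect cells may respond more proportionally, so our fitted value will replace it. Conclusions will refer to total receptor, because these blots do not measure surface protein.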